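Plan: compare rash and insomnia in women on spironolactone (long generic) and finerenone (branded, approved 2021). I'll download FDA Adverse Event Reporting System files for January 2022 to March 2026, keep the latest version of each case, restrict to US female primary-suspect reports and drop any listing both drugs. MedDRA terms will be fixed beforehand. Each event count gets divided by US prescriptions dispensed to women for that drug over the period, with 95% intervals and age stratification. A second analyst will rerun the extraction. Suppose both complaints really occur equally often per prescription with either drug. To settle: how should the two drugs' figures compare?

Let's start with what our numerator responds to. A count appears only when someone has a rash or insomnia, suspects the drug, and a report reaches the FDA. Our figure is therefore the true rate per prescription multiplied by the fraction reported, and prescription data correct nothing about that fraction.

Could it be similar for both drugs? A recently launched brand has sales contacts, support programmes and more attentive prescribers, and the manufacturer must pass on the adverse events it hears about. A woman with a mild rash on generic spironolactone rarely contacts any manufacturer. With equal true rates, a twofold reporting difference gives a twofold apparent excess, and differences of severalfold or more are plausible here.

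The populations also differ, since many spironolactone users are young women with acne, while finerenone users are mostly older with diabetic kidney disease. Age stratification helps with that, but the reporting gap persists within each stratum, and a second analyst will reproduce it.

So we should expect finerenone to look worse for both complaints, probably by severalfold or more, although small counts may make its intervals wide. We can check whether unrelated events show a similar excess, and compare each complaint's share of reports, remembering that the mix of reports can be biased too. To compare incidence, we need a cohort from claims or health records.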